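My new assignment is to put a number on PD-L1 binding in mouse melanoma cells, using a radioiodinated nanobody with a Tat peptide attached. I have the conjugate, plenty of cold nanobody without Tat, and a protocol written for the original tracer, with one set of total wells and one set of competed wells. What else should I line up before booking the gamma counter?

The protocol would have me credit PD-L1 with everything the cold nanobody removes, but competition doesn't tell me where the tracer was sitting. With L-penetratin on an anti-EGFR nanobody, the bare nanobody removes some binding even from HEK293 monolayers regarded as receptor-negative. I can't say that Tat on mouse cells will do likewise, and I can't assume it is exempt. My difference could overstate receptor binding, so even writing "at least this much" would be unjustified.

What I need most, then, is a verified PD-L1 knockout of this melanoma line. It gets total and competed wells, treated exactly like the parental cells. If competition lowers its counts by more than the replicates vary, part of my blockable signal is independent of PD-L1.

My first attempt at a correction would then be (parental total − parental competed) − (knockout total − knockout competed). That formula isn't validated and takes displaceable background to be equal, so it goes beside the raw difference, marked as an estimate. I'll source the knockout first and book the counter afterward.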